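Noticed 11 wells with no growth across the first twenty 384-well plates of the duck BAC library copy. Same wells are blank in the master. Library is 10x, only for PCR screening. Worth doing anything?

No, the library is fine to use as it is. Eleven blanks in 7,680 wells is about 0.14%, which is very low for a picked library. Since the same wells are empty in the master, your replication worked, and they were most likely missed picks or colonies that never grew when the library was made.

If that rate holds across the remaining plates, your 10x coverage becomes about 9.99x. Any locus you fail to find is much more likely to be missing through cloning bias, such as an awkward distribution of restriction sites. There is no point trying to revive or refill those wells.

Just record the positions in the plate inventory and build your pools as planned, leaving the blanks in place so that the addresses still match the master. They won't affect the PCR. They are even mildly useful, because the pattern confirms a plate's identity and orientation, and growth in a known blank warns you of cross-contamination or a rotated plate.

As you go through the rest, I'd only stop for wells that grow in the master but not the copy, particularly a whole row or the same position on successive plates. That usually means a dispensing fault or a bent replicator pin, and you can reinoculate those wells from the master once it's fixed.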